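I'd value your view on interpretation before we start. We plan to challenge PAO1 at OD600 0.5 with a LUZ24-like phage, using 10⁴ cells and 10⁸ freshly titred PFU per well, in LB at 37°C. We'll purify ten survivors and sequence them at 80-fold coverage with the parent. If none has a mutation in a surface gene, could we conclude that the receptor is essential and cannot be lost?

Most people would first ask whether you are adding enough phage, but ten thousand particles per cell settles that.

My concern is that you'd be drawing a conclusion from the absence of mutants among survivors. That is informative only if the treatment removes everyone else. When an environment keeps a target scarce or covered, unaltered cells survive too, and a small sample will contain little but them.

In your case the target is the polysaccharide Psl. Exponential PAO1 in LB carries about a tenth as much as it does in minimal medium, and O-antigen may shield what remains. This is probably why these phages can fail to clear LB cultures. Your ten isolates could all be sensitive, and you would call a receptor essential when cells can live without it.

So no, the result wouldn't support that claim. Growth medium can determine whether receptor mutants are selectable at all. The evidence is narrow and other groups' results are mixed, so check your own strain. Start cultures at 10⁵ CFU/mL, with and without phage at MOI 1, in LB and in MOPS with 20 mM acetate, calcium and iron. Follow them for 24 hours, and pick a medium with visible clearing and a small infected curve area relative to its control.

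Select in that medium, allowing 36–48 hours if it is minimal. Use it also for the precultures and three rounds of streaking, and sequence only isolates that still grow with phage in it while the parent clears.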